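Anyone blotting mitochondrial proteins would assume that a normal MT-CO2 band means a healthy respiratory complex IV. I read that with faulty mitochondrial ribosomes this subunit can persist, possibly because it is long-lived, while its partners and the enzyme's activity decline. So finding one component tells me little about whether everything else needed has followed.

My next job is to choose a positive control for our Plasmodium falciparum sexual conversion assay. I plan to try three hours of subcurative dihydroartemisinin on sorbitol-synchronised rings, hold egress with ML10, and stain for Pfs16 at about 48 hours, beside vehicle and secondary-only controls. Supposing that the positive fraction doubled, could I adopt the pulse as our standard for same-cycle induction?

I would be letting Pfs16 vouch for a gametocyte as that band vouches for a working enzyme. Here the marker might actually be induced, perhaps without the rest of the sexual programme, and neither control excludes that. Though the evidence is slight, Pfs16 positivity can rise in the treated cycle without any detectable gain in gametocytes. With such a standard, I might reject sound assays for missing an induction that never occurred.

I could conclude only that marker positivity increased. Before adopting the pulse, I'll keep part of each culture in N-acetylglucosamine after washout, measure day-1 parasitaemia before rupture, and count unmistakable gametocytes on day-4 Giemsa smears. I'll compare 100 × day-4 gametocytaemia / day-1 parasitaemia between arms, and accept the control only if this, or an independent reporter such as gexp02, also rises.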